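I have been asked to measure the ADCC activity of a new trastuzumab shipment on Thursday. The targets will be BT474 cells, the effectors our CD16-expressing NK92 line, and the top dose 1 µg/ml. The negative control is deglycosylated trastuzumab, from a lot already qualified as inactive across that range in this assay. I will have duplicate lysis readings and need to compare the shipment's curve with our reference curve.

Is there any reason to change the control? I know that a deglycosylated trastuzumab preparation can trigger killing of BT474 cells at high doses when the effectors are primary human CD56+ cells. Treating that signal as background makes the intact antibody look less active than it is. If I were thawing donor cells, I would titrate the lot with them before trusting it.

Thursday's effectors are NK92 cells, though, and this very lot has been shown to be inactive in the same assay at every dose I intend to use. That makes it a valid negative control. I have no need for a donor panel or a replacement reagent.

I will lay out the shipment, reference and control as usual, with the routine spontaneous-release, maximum-release and no-antibody wells. After converting the signals to percent lysis and removing the no-antibody baseline, I will fit the shipment and reference curves and compare their plateaus and EC50 values. I am going ahead with the deglycosylated lot as the negative control.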